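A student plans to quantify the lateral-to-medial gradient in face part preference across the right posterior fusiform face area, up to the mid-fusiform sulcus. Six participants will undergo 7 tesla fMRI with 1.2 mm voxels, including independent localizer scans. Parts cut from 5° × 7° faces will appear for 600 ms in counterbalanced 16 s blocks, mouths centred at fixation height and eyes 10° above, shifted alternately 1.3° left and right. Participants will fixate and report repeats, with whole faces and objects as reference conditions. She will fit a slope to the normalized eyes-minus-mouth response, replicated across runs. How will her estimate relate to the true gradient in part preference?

An fMRI response in ventral temporal cortex depends both on what a stimulus is and on where it falls in the visual field. This cortex has an orderly eccentricity bias. The lateral fusiform gyrus favours stimuli near the centre of gaze, and preference becomes more peripheral medially, towards and across the mid-fusiform sulcus. Face-selective populations also tend to respond most strongly near fixation.

In this design, mouths appear about 1.3° from fixation, whereas eyes appear about 10° away in the upper field. Every eyes-minus-mouth comparison is therefore also a peripheral-minus-central comparison. The separation is large, exceeding the entire 7° height of the original face, and the eccentricity bias runs along the very axis she is measuring.

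Laterally, the central mouths will have a strong advantage. Medially, that advantage should shrink, so the eyes-minus-mouth response will tend to rise even if part preference is identical everywhere. A uniform weakening of the eye response would mainly shift the intercept, but this effect varies across the region and so enters the slope. Normalization cannot separate the two contributions. The left-right alternation and counterbalancing leave the eccentricity difference intact, and replication will simply reproduce it.

Her slope will therefore combine the true part gradient with a retinotopic gradient, biasing it towards an apparent medial preference for eyes. It would exaggerate a true gradient in that direction, reduce or reverse an opposite one, and could create a gradient where none exists. The size of the bias cannot be recovered from these data.

She should present eyes and mouths at the same location or, better, show each part at both locations. The slope of the eyes-minus-mouth response at matched positions would then estimate part preference, while comparing the same part across positions would measure the retinotopic contribution.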